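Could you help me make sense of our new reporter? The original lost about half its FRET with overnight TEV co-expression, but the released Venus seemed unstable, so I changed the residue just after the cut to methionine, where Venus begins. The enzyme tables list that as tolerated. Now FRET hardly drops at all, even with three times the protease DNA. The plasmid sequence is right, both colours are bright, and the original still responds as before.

My best bet is that the methionine has nearly stopped cleavage. The tables describe accessible substrates in vitro, but in cells a site right against folded Venus can be cut slowly, probably because TEV struggles to reach it. Your original seems to have been only partly cut overnight, so any further slowdown could leave almost everything intact.

Before recloning, blot both reporters with and without TEV, using fully denatured samples and a GFP antibody that sees both colours. Expect roughly 55 kDa intact and 27 kDa cut, assuming two fluorescent proteins and a short linker.

1. If the new reporter stays full length, cleavage is the problem. Use glycine after the cut and put a charged spacer of about ten residues before Venus, for example one containing FLAG (DYKDDDDK). This can greatly improve cutting and also preserve the released Venus, though it is unclear whether charge or distance matters more.
2. If it is cut but FRET persists, the fragments may be staying together. Loss of Venus could have supplied much of the original response, so stabilising it would expose this. Ordinary Venus dimerises only weakly, making this likelier with a dimer-enhanced or membrane-bound pair. Use A206K in both proteins if they are GFP derivatives.
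3. If it is cut and the FRET readout is a simple channel ratio, direct excitation of the surviving Venus could be masking the drop. Correct with single-colour controls, or check by acceptor photobleaching or donor lifetime. Free Venus without TEV would suggest translation starting at its methionine, which you can remove.

For the next attempt, I'd build the glycine and spacer version and test it beside both existing reporters at your original TEV dose and a few lower ones, since excess protease can hide differences. Include separately expressed donor and Venus to show what complete cleavage should look like. Aim for corrected FRET near zero at a modest dose, little scatter between cells and a calibrated donor-to-Venus ratio near one. If Venus still disappears, keep the spacer and try serine, which is usually stable at an N terminus, then recheck cleavage.

If that version disappoints, the original is still usable with a donor-based readout, which doesn't need the released Venus to survive. A 4 to 6 h treatment with 10 µM MG132 would also tell you whether the proteasome was really removing it.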